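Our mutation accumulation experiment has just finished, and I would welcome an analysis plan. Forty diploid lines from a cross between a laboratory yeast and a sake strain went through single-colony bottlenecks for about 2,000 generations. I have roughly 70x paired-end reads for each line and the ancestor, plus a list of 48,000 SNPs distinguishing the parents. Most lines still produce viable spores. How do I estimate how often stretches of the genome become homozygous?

Your estimate may depend heavily on how many SNPs you demand per tract. Diploid miscalls can produce short homozygous runs, especially of two or three markers, even with unique mapping and indel realignment at 70x.

1. Retain markers heterozygous in the ancestor and callable in all forty lines.
2. Find runs homozygous for one parent, using depth to separate out deletions and chromosome losses.
3. Accept runs of ten or more SNPs before joining neighbors. Leave the others out of the rate unless independently verified.
4. Calibrate this minimum, which may differ for your cross and caller. For several lines, sequence all four spores from one tetrad, since haploids are easier to genotype. Genuine tracts segregate 4:0, and 2:2 or 3:1 indicates retained heterozygosity.
5. Take the lowest SNP count at and above which spores contradict nothing. With no failures among n independent tracts, the 95% upper error bound is about 3/n.
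6. Apply that minimum to every line, including poor sporulators, and divide accepted tracts by 80,000 line-generations.

Show how the rate changes with the minimum, and state that it omits real tracts with too few markers.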